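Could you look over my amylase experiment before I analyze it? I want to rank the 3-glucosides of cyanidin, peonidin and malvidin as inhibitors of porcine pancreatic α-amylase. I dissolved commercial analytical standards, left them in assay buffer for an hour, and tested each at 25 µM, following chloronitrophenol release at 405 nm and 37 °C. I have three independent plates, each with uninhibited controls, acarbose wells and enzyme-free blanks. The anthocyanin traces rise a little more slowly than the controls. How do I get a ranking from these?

You can rank them from the absorbance data you have.

The time to distrust this readout is when the anthocyanins are preparations from a source such as black carrot. Those can inflate the apparent release of chloronitrophenol enough to hide inhibition, even after HPLC, and enzyme-free blanks don't correct it. Co-purified compounds are the suspected cause, and a null result then needs a non-optical check such as calorimetry. You used commercial monoglucoside standards at 25 µM, for which absorbance is a reasonable way to rank. Here is the plan.

1. Choose an early time window in which the traces are linear, and fit a slope to every well.
2. Subtract the slope of the matching enzyme-free blank. This removes pigment drift and spontaneous substrate breakdown.
3. Calculate percent inhibition as 100 × (1 − corrected sample slope/corrected control slope), using the control from the same plate.
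4. Confirm that acarbose inhibited on every plate, so you know that the assay was responsive.
5. Average replicate wells within each plate, then report the mean and spread across plates. Expect modest effects, roughly 10–25% for a cyanidin glycoside at this dose.
6. Order the compounds by mean inhibition, and leave a pair unranked if its difference is within the uncertainty. With effects this small, that judgment matters most.

Describe the result as a ranking at 25 µM, since one concentration gives neither an inhibition constant nor a mechanism. If you add doses later, keep the hour of equilibration and stay at or below about 50 µM, above which the pigments' own absorbance overwhelms the signal.

Findings on anthocyanins and amylase vary between labs, so check that your order holds from plate to plate and report your enzyme, substrate and pH. You don't need to book a calorimeter for this.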